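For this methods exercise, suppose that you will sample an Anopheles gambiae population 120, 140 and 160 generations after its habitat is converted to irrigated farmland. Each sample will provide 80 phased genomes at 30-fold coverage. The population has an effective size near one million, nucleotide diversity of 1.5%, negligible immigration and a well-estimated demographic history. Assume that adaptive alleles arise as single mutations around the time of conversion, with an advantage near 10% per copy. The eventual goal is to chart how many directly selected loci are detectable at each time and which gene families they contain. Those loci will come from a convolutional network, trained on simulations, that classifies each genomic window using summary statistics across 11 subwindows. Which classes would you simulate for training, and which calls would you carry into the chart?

What will these sweeps look like when I sample them? A new mutation starts at one copy in two million, and its odds grow roughly 1.1-fold per generation. Reaching half frequency takes ln(2,000,000)/ln(1.1) = 14.5/0.095, or about 153 generations. Alleles that escape early loss get an effective head start of about 1/(2 × 0.1) = 5-fold, saving ln(5)/0.095 ≈ 17 generations, so the midpoint is near 153 − 17 = 136.

Would the usual hard, soft, linked and neutral classes do? Not if they were simulated as completed sweeps. My typical odds are 1.1^(−16) ≈ 0.22, 1.1^4 ≈ 1.5 and 1.1^24 ≈ 10, giving frequencies of 0.22/1.22 ≈ 18%, 1.5/2.5 = 60% and 10/11 ≈ 91%. A network could excel on held-out fixed sweeps yet call my unfinished ones soft, linked or neutral, although studies disagree on how often that happens and which label wins. The chart might then track growing resemblance to the training set.

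Do I need soft classes? The single-mutation assumption excludes them. Could migration, demography or poor genotypes mislead me instead? Negligible immigration, a history I can simulate and 30-fold phased genomes largely answer those worries.

Can I drop the linked class? No, because strong sweeps distort neighbouring windows, and counting those would inflate the loci and add bystander gene families. The 11 subwindows let the network learn whether the signal is central.

So what would I commit to? I would simulate five classes under the known demography: neutral, partial hard, linked to partial hard, completed hard and linked to completed hard. Partial sweeps would span a broad frequency range, while the completed class would cover early risers fixed in my sample. I would chart only central partial and completed calls, merging adjacent windows into single loci.

I am confident that partial sweeps will dominate, and fairly confident that detections will rise from generation 120 to 160. My one precaution is to report simulated recall and false calls at each date, since that rise need not mean new targets of selection.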